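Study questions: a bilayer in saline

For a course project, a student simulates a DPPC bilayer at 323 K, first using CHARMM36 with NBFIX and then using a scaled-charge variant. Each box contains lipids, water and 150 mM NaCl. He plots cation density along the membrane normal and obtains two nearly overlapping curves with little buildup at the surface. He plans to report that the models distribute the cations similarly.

**When can overlapping curves hide a large difference?**

They can with calcium on phosphatidylcholine, where NBFIX suppresses direct binding but leaves hydrated ions at the same depth. Comparing those models requires counting ion–oxygen contacts.

**Does that concern apply to these boxes?**

It does not. Their only cation is sodium, which binds weakly and differs little between these models.

**How should he finish?**

He should center both bilayers, use identical bins, and overlay the equilibrated profiles with uncertainties from time blocks. If they agree, his planned conclusion stands.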